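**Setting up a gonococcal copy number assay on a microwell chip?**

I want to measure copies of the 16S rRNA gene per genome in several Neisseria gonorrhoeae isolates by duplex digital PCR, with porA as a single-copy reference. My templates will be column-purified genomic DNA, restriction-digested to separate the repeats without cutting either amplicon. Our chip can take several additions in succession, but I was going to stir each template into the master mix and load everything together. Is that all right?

**Best answer**

Yes, combine them in the tube as usual.

Order of addition becomes a concern with this organism when you are trying to tell intact cells from free DNA. PCR reagents lyse gonococci, so a cell sitting in master mix may shed DNA that ends up in several wells and gets scored as extracellular. For that job, one usable approach on a chip like yours is to put in the cells, follow with the reagents, and finish with oil.

Your template is purified DNA, so there are no cells left to break. You also want the copies to distribute independently, which is the purpose of your digest. Thorough mixing helps by giving every well the same reagents and the same chance of receiving template.

Here is how I would run it:

1. Dilute each digest so that both targets leave plenty of negative wells. Aim for about one copy per well or less of the more abundant target.
2. Combine master mix, both primer pairs, both probes and template. Mix well and spin briefly.
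3. Prepare replicates, a no-template control and, if you have one, an identically digested DNA of known copy number.
4. Load each reaction in one addition, seal and cycle according to the manufacturer's instructions.
5. For each target, calculate the mean copies per well as λ = −ln(1 − p), where p is the fraction of valid wells positive for it. Include double-positive wells in both totals.
6. Divide λ for 16S by λ for porA to estimate copies per genome.

Expect some double positives simply because two fragments landed together. They need no special interpretation here. Go ahead and premix your digests.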